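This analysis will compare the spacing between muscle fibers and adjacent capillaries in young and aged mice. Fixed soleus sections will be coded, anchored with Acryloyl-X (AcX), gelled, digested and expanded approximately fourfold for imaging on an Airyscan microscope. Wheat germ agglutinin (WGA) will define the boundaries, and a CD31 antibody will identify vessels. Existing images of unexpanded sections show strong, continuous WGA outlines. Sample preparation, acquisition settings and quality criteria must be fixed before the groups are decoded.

**Labeling.** Boundaries will be measured from a streptavidin copy of the WGA pattern. Directly fluorescent WGA is unsuitable as the default because its scarcity of lysines leaves little for AcX to modify. Outlines that are continuous beforehand may therefore be largely lost.

Mildly permeabilized sections will receive biotinylated WGA (5–20 µg/mL, at least overnight), thorough washes, acrylamide-modified streptavidin (10–20 µg/mL, overnight) and further washes. Both incubations must precede gelation, allowing the streptavidin to copolymerize and persist independently of the lectin. Solutions will contain no free biotin, which would block detection. Antibody-stained sections will then undergo AcX treatment, gelation and digestion. Following protease removal, a biotin-coupled fluorophore will be applied (about 1 µM, overnight), thereby avoiding dye damage during polymerization. Gels will be washed and expanded. These conditions are provisional.

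**Verification.** Support for WGA loss is qualitative, and outcomes vary among laboratories. Spare muscle from both ages will therefore be processed with the transfer, with direct fluorescent WGA, and with WGA omitted. The omission control will establish background from endogenous biotin and nonspecific binding.

Direct-label retention, R, will be calculated as post-expansion divided by pre-expansion integrated intensity, after background subtraction, for matching anatomical volumes and settings. Expected volume-averaged intensity is the initial value times R/E³, where E is the measured linear expansion. Neither complete retention nor the approximately 50% typical of antibodies will be assumed.

**Acquisition and quality.** Exposures will be fixed using expanded pilot material. Signal will be plotted against depth, since penetration may be limited to a few tens of micrometers. Central weakness will prompt thinner sectioning or extended incubation, while general weakness will prompt a test of reduced digestion time.

**Measurement.** Distances will be divided by E and summarized per animal. Because labeling will be somewhat less dense than before expansion, only boundaries that are clearly distinguishable from the omission control will be scored.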